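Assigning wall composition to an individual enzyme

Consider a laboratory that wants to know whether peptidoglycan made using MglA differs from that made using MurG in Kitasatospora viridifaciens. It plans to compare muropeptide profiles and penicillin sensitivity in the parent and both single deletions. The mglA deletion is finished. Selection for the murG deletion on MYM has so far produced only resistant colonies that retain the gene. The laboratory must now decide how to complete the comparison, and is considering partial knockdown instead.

The comparison requires walled cells with no MurG, since residual enzyme in a knockdown would confound the profiles. Such cells are obtainable. MYM supports established murG mutants but can fail to recover new ones, so strain construction and measurement need different media.

Select the deletion at 30°C on LPMA, which contains 20% sucrose, allowing one to two weeks. Continue on LPMA through every restreak until marker-resistant, backbone-sensitive colonies appear, because gene loss occurs at the second crossover. Verify by sensitive PCR that none of the multiple chromosomes retains murG.

Transfer confirmed mutants promptly to MYM and check for hyphae. Prolonged osmotic stress can select wall-free variants, which would distort any wall analysis. Grow all strains under identical routine conditions before extracting peptidoglycan. Test low doses of penicillin and ampicillin against a tetracycline control, as a normal-looking mutant can be more sensitive to wall-targeting drugs.

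Evidence for the recovery effect is qualitative, and suppressors remain possible. Include parallel MYM selection, and require agreement among independent mutants before attributing a difference to MglA.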